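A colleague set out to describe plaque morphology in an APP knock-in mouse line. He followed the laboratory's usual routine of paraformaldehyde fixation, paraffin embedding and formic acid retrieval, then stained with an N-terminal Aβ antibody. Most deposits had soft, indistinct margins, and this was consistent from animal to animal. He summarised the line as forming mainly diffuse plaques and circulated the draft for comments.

Consistency does not establish that conclusion, since every brain had the same preparation. Although acceptable for human plaques, paraformaldehyde with formic acid can give knock-in deposits a diffuse appearance and smeared or missing Aβ38. He should base his description on brains immersed for a day in Bouin's or Davidson's fluid after saline perfusion, as these give solid plaques. Support comes from qualitative work in only two lines, so he should also compare a few against their paraformaldehyde-fixed opposite hemispheres at matched imaging settings. Softness that disappears with the fixative change is no phenotype.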